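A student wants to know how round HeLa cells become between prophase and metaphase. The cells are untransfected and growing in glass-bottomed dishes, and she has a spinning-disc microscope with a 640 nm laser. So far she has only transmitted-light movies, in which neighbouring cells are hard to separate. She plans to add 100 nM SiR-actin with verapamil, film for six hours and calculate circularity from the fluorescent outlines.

**What could distort her measurement?**
The stain could. SiR-actin stabilises filaments, and even 100 nM for six hours can give HeLa cells aggregates and blebs. With verapamil, blebbing can start within an hour. Blebs lengthen outlines, which should lower circularity.

**How should she stain instead?**
She should add the weaker-binding SiR-XActin at 1 µM, incubate for two hours at 37°C and film without verapamil or washing.

**How can she confirm that shape is preserved?**
The evidence comes from the probe's developers, so she should compare stained and solvent-only cells in transmitted light throughout a full-length pilot.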